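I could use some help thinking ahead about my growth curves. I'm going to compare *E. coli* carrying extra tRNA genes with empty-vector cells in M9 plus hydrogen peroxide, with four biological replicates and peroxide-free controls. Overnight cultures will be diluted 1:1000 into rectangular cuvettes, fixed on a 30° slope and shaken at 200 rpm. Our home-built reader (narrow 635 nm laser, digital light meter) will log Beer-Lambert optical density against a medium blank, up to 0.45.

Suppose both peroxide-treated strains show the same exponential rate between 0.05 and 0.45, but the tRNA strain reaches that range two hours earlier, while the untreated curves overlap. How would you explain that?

The time a culture takes to become measurable depends on how many cells start growing, how long they wait and how fast they then divide. Your overlapping untreated curves indicate comparable inocula and no general growth advantage, while the matching treated slopes show that the strains grow equally fast by OD 0.05. The difference must therefore arise earlier, during the peroxide exposure.

Could the home-built reader be responsible? Turbidity readings depend on optical geometry and lose proportionality in dense cultures, but below 0.45 the departure should be modest. More importantly, you are comparing both strains over the same readings on the same instrument. Any curvature would affect both slopes alike, and they would still cross a given reading at essentially the same density. It would not create a two-hour gap that appears only with peroxide.

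A 1:1000 dilution starts you at an OD of roughly 0.002–0.004, about four doublings below your window. During that unseen period, peroxide stalls growth and may kill some cells, while catalases and peroxidases gradually remove it. By the time you measure a slope, most of it has probably gone, which explains why the rates match.

If the doubling time in M9 is roughly an hour, a two-hour lead corresponds to about four times as many growing cells. That could come from resuming growth two hours sooner, from about fourfold better survival, or from some combination with faster early growth. Colony counts over the first few hours would separate these if you want the mechanism. Better-sustained translation of defence and repair proteins is a plausible contributor.

Your result would mean that the extra tRNA genes help the population withstand or recover from the initial peroxide challenge, shortening its apparent lag by two hours without changing its subsequent exponential growth rate.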